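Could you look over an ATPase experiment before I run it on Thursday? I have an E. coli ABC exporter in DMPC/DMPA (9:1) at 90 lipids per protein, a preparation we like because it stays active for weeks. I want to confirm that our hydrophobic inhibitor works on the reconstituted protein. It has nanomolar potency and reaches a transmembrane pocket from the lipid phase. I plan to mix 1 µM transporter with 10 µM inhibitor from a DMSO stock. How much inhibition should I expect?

That single measurement could wrongly label your inhibitor inactive. I would expect activity close to the DMSO control, because DMPC/DMPA can demand roughly thirty times more of such a compound than native-like lipids do. The figure is tentative, so measure the difference yourself.

1. Most importantly, prepare a parallel batch in POPE/POPG (4:1), again with 90 lipids per protein.

2. With transporter at 1 µM, test both batches at 1, 3, 10, 30, 100 and 300 µM inhibitor. Stopping at 100 could miss the response. Preincubate for an hour at room temperature and normalize to each batch's matched DMSO control.

3. Estimate maximum membrane loading as inhibitor/(inhibitor + lipid), in moles. You get 10% at 10 µM and 77% at 300 µM, where aggregation or bilayer disruption could explain any inhibition.

4. If potency differs, record proton magic-angle-spinning NOESY spectra of protein-free vesicles in heavy water, using one drug per five lipids and mixing times of 50 to 400 ms. Weaker drug-to-chain cross peaks suggest poorer penetration, though mobility also affects them.

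5. Adopt the lipids that give low-dose inhibition, after confirming that basal activity is preserved.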